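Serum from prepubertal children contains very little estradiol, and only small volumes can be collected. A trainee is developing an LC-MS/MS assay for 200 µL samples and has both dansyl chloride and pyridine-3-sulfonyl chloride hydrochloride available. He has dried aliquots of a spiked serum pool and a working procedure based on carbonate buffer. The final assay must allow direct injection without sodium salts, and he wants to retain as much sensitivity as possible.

**Question 1. Which base should he try first, and why?**

He should choose quinuclidine, which can be expected to equal carbonate with either reagent. DMAP, the conventional catalyst, delivers roughly two thirds as much dansyl product and less than half as much pyridinesulfonyl product. Its usefulness with the activated aryl fluoride MPDNP-F does not carry over to every reagent.

**Question 2. How should he set up the reaction?**

He should combine dried extract, sulfonyl chloride and quinuclidine free base in acetonitrile. The base must cover the liberated HCl, with one additional equivalent for the hydrochloride. Beginning at 60 °C for 15 minutes, he should vary time and base concentration until the signal stops rising.

**Question 3. Does that plateau demonstrate a good yield?**

It does not, and the recommendation has only one laboratory behind it. He should react matching aliquots in carbonate, desalt both sets the same way, and look for about 100% from 100 × (quinuclidine product area)/(carbonate product area). He needs absolute areas because internal standard ratios mask losses. Demonstrating complete conversion would also require measuring leftover estradiol.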